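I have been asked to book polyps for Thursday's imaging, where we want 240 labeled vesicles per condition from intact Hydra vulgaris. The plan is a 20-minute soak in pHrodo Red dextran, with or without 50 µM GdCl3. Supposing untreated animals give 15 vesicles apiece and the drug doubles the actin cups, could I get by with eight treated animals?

I should divide the target by the control vesicle yield and use that for both groups, which gives 240 / 15 = 16 animals each. In these animals GdCl3 can markedly raise cups without detectably raising pHrodo-labeled vesicles, so eight could leave me with half my target. Whether the extra cups fail to close or the dye misses their vesicles is unsettled. Treated yield could also move either way, so I will count puncta in a pilot with and without drug. I am booking 16 per group, and only a repeatable vesicle gain will lower that.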